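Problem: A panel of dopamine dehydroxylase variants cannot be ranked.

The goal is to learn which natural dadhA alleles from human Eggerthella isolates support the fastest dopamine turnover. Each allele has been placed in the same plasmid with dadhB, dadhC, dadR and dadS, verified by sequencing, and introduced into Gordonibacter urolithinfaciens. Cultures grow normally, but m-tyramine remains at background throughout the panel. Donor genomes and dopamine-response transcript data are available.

Likely cause: The shared plasmid lacks required accessory genes, so these readings say nothing about the alleles. Subunits and regulators can suffice in an Eggerthella recipient, which presumably provides the rest. Gordonibacter does not fill that gap, despite making dehydroxylases itself.

Remedy: Rebuild with an allele from a known metabolizer before comparing variants.

1. Take every adjacent gene that dopamine induces, however irrelevant its name seems. This matters most, because adding only recognizable maturation genes still fails. Where transcript data are unusable, take the entire cluster and set its ends by comparison with related clusters.

2. Check that the insert contains dadhA–I, dadR and dadS. Besides the DadhA and DadhB subunits, activity requires the helicase-domain protein DadhD, the hypothetical protein DadhE, the chaperone DadhF, and the membrane ferredoxins DadhG and DadhH. Native expression also needs DadR.

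3. Keep the locus's own accessory set, which the catechin set cannot replace. If you extend the panel to tandemly arranged enzymes, inspect the array's ends for shared accessory genes. These may be constitutive and missing from induction lists.

4. If you standardize expression with cumate, keep all accessory genes transcribed and retain a natively regulated benchmark. Induction may bypass dadR, but do not count on it replacing dadhD.

5. Confirm m-tyramine by LC–MS/MS. If there is none, check for the enzyme. Missing protein points toward regulation or dadhD, whereas inactive protein suggests faulty maturation or electron transfer. These accessory roles remain predictions.

6. Shorten only an active plasmid, one gene at a time. Although dadhC, dadhI and dadS are each dispensable, any combined deletion needs its own test.

Now exchange the dadhA alleles within that fixed background and compare rates, running the active reference alongside them. The gene requirements come from one locus in one host, so verify them if you change either.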